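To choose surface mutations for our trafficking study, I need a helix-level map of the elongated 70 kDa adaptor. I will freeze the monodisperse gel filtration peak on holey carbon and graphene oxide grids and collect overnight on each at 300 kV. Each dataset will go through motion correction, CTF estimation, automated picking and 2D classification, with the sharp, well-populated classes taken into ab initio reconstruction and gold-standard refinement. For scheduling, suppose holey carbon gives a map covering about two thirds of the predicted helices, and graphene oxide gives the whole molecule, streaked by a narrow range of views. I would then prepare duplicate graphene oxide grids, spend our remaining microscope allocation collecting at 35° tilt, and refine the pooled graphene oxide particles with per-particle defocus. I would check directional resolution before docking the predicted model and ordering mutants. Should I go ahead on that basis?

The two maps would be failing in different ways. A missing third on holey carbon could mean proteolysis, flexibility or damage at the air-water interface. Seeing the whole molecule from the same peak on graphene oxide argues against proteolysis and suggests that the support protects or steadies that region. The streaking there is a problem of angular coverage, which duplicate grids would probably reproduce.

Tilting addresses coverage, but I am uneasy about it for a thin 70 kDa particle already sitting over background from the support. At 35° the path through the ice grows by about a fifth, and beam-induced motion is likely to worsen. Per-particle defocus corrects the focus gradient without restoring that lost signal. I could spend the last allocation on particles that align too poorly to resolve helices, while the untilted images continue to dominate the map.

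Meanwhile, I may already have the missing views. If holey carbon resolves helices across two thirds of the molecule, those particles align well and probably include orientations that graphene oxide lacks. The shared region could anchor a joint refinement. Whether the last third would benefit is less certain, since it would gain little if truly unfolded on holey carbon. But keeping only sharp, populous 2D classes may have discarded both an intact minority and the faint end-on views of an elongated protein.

How, then, would I separate an intact minority without letting partial molecules dilute the region I need? Sorting in 3D seems natural, but experimental work has suggested something that principles would not: repeated 2D classification can distinguish complete from partial particles more accurately. The evidence is thin, so I need to see whether complete classes emerge from my own stack.

I will hold the tilted session and return to all the holey carbon picks, including rejects. I will remove the populous partial classes and reclassify the remainder in 2D with more classes, repeating until no new complete views appear. Even sparse classes will stay if they show secondary structure and the extra density seen on graphene oxide.

If their orientations complement the graphene oxide set, I will merge them, collect more untilted data if numbers are short, and check directional resolution in the recovered third. If no useful views emerge, I will try a small set at 30–35° before committing, since tilting's success varies between labs.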